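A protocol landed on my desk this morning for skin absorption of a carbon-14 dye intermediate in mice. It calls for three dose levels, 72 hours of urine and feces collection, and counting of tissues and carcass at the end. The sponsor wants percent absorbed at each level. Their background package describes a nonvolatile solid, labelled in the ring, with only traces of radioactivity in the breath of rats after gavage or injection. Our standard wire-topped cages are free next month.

Those cages would let any labelled CO₂ escape, and I would mistake that loss for lower absorption. The package tells me about rats. Mice may oxidise the same carbon, whatever the parent's volatility. Even mouse gavage data couldn't bound what happens after skin dosing, where a low dose might lose about a quarter of its absorbed label to breath. Support for that magnitude is slim, so I'll measure it at all three levels, especially the lowest.

I'll book sealed, flow-through glass metabolism chambers, house the mice singly and shield the sites from grooming. The exhaust will cross two isopropanol traps and then two of 1 N NaOH, all iced. I'll swap them at 4, 8, 12, 24 and 48 hours, finish at 72, and count each separately to catch breakthrough.

Absorption will be excreta, cage rinse, gut contents, tissues and carcass plus CO₂ and exhaled volatiles, with washed site skin reported apart. I want 90–110% recovery and a shortfall that is small relative to absorption.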